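A baseline with activity of its own makes a real effect look smaller. Geochemists estimate weathering products by subtracting what they can extract from freshly crushed rock. That rock can yield more than weathered material, probably because crushing exposes reactive surfaces, and the estimate then falls below zero.

Cell trackers use collagen drops with attractant added evenly throughout as their directionless reference. Cells may creep outward anyway, perhaps because the collagen captures some attractant, so correcting for this reference removes part of the true response.

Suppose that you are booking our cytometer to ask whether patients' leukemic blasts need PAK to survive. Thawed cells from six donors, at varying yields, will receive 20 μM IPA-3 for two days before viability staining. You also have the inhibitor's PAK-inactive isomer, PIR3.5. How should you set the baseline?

Choosing PIR3.5 would give it the fresh rock's role, with any deaths it causes charged against IPA-3. A sensitive donor could look unresponsive. In the HL-60 line, the isomer kills far more cells than the inhibitor, for unknown reasons. For blasts, this is only a suspicion.

We advise checking each donor with untreated cells, vehicle, and both compounds at 5, 10 and 20 μM for the full two days. A usable isomer should stay near vehicle. A toxic one says nothing about IPA-3's mechanism, so leave it unsubtracted and turn to an unrelated inhibitor and genetic depletion. Seed donors at equal density, and compare uptake in unstained cells after one hour, exciting IPA-3 at 405 nm and reading at 450 nm.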